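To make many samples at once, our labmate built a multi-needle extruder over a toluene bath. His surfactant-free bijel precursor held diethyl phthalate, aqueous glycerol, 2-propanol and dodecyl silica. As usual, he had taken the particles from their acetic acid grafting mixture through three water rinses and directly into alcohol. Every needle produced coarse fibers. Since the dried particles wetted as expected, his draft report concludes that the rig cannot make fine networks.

That conclusion is premature, because his rinses leave the silica at about pH 3. The last aqueous pH influences charge even in 2-propanol, and wetting tests largely miss it. He should bring the rinsed suspension to pH 7–8 with 0.1 M NaOH, watching a meter, and only afterward exchange the solvent. With suitable grafting, these more ionized particles should shrink the domains by around an order of magnitude, contrary to what electrostatic repulsion suggests. Running adjusted and unadjusted particles through the same needles will tell him whether that holds on his rig.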